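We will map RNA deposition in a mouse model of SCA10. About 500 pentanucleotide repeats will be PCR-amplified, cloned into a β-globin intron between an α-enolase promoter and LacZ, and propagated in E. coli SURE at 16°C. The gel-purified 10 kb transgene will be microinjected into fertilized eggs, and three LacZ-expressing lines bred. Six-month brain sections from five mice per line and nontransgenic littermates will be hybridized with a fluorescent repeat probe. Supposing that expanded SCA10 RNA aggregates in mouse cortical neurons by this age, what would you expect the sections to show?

Consider what the repeat goes through before it reaches a neuron. It is most vulnerable during PCR and bacterial replication, when slippage or recombination can shorten it. SURE cells at 16°C reduce the bacterial risk, and since 500 repeats make up about 2.5 kb of your 10 kb fragment, a major deletion should show on the purification gel. Further changes could occur during integration or breeding, and LacZ would not report them, so it is worth sizing the repeat in each line. However, losing a few dozen units would hardly matter. A negative result would require drastic contraction in all three lines, which is unlikely.

Once in a cortical neuron, the repeat is transcribed from the enolase promoter and spliced out, while the LacZ message leaves for translation. An ordinary intron would be degraded within minutes, so might nothing remain to detect? Under your assumption, the expanded AUUCU RNA persists and aggregates, and continuing transcription replenishes it up to fixation. Each molecule also offers many probe-binding sites, so aggregates should be bright.

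I would expect discrete fluorescent RNA foci in cortical neurons of the transgenic mice, with no comparable probe-specific foci in nontransgenic littermates. Look for them in nuclei, and possibly also in the cytoplasm. Their number and the proportion of positive neurons will probably vary among the three lines with expression level, broadly following the LacZ pattern.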